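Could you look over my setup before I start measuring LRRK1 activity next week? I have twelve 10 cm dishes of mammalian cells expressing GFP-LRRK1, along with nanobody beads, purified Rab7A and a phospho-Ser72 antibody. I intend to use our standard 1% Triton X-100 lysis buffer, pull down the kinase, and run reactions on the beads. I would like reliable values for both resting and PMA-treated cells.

Change your detergent first. Triton would give you a convincing pull-down of weakly active LRRK1. Either 0.3% CHAPS or 1% digitonin keeps it closer to recombinant activity, and CHAPS is cheaper.

1. Starve the cells of serum overnight, then give half the dishes 160 nM PMA for 30 minutes.
2. Lyse on ice in 50 mM HEPES pH 7.4, 0.3% (w/v) CHAPS, 150 mM NaCl and 270 mM sucrose, with phosphatase and EDTA-free protease inhibitors.
3. Bind 1 mg of clarified lysate to 10 µL of beads for two hours in the cold.
4. Wash without Triton, twice in HEPES buffer with 500 mM NaCl, once with 150 mM NaCl, and once in kinase buffer.
5. Incubate with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate at 30 °C for 30 minutes.
6. Divide the phospho-to-total Rab7A ratio by the LRRK1 signal.

The detergent effect has had little replication, so pilot both buffers beside recombinant LRRK1. Save your Triton stock for cellular phospho-Rab7A blots, where CHAPS would cost you about half the signal.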